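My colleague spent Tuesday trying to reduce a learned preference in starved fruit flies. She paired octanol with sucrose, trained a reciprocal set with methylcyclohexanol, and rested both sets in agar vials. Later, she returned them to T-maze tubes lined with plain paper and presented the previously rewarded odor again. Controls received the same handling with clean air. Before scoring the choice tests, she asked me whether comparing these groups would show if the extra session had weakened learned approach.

The comparison is sound. The container becomes a concern when sucrose alone is meant to weaken memory. That treatment needs a housing-type agar vial without added odor, even for vial-trained flies, because sugar in the maze or with a novel odor leaves memory intact. Her flies, however, met the trained odor without any sugar. This is ordinary extinction, which is routinely done in maze tubes. She should calculate the usual performance indices, average the reciprocal sets, and compare them with her clean-air controls as planned.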